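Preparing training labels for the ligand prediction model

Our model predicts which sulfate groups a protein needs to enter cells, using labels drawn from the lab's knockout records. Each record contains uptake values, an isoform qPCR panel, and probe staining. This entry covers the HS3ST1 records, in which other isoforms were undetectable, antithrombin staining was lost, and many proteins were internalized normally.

1. Label normal uptake "HS3ST1-dependent, antithrombin-binding sites not required," because those are the sites known to be gone.
2. Leave the general 3-O-sulfate requirement as "unknown." Transcript tests and antithrombin can both miss surviving motifs, so "independent" could teach the model false negatives.
3. Request LC-MS/MS of lyase-digested heparan sulfate from parent and knockout, with labeled standards covering 3-O-sulfated tetrasaccharides. More than half may survive, although data are too sparse to predict this for our line.
4. Extend "not required" only to structures measured as lost, since the rest were never tested.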